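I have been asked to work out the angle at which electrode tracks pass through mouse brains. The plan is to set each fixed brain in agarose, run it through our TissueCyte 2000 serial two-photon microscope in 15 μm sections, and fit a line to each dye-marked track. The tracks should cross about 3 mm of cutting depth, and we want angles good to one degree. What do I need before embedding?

I need something in the block whose shape I know. With agarose-embedded tumours, this instrument gives neighbouring planes within about 20 μm of each other, but end planes up to a few hundred microns apart sideways. That isn't established for brain, but 200 μm over my 3 mm would add roughly four degrees. Aligning on anatomy could erase real slope too.

I'll surround each brain with 90 μm fluorescent agarose spheres, a few hundred per plane. A sphere's centre should stay put from slice to slice, so I'll match beads across sections and solve for all plane offsets by least squares, weighting each displacement by its inverse variance and pinning one plane at zero. Then I'll plot x and y offsets against depth.

Offsets well below 50 μm can stay. Disagreement between sides sends me looking for rotation, deformation or bad stitching. Larger shared offsets get subtracted, and beads I kept out of the fit must then look upright. I'll order the beads now and book a scan of the intact blocks to confirm the angles independently.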